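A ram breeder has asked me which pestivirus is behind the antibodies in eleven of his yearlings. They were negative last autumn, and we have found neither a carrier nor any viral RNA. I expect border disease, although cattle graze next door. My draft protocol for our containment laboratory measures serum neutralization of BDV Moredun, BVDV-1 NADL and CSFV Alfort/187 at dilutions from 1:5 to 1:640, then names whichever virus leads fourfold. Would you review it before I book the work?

Your draft could confirm your expectation even if it is wrong. Its only classical swine fever virus (CSFV) is a genotype 1 strain. Antibodies raised by a CSFV-related ovine pestivirus often neutralize that genotype more weakly than they do border disease virus (BDV), while neutralizing genotype 2 very well. Variation in the E2 glycoprotein may explain this.

The essential change is to put both genotypes on the initial plates. Retain Alfort/187 and add preferably two genotype 2 strains, for example Catalonia01 and Diepholz, since individual sera can favor either. More genotype 1 strains will not close the gap. Then add BVDV-2, a BDV isolate from your area and, ideally, the Italian ovine pestivirus itself.

Run the whole set together and extend the dilutions until every serum reaches its endpoint. Allow for titers of around 30,000, because stopping at 1:640 could conceal the leader.

Score each yearling separately. Represent every species by its best-neutralized strain, with no averaging across genotypes, and calculate the leading species' titer divided by the runner-up's. You need at least four, consistently across the group, to name a closest match.

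Write "probable BDV" only when that lead holds over genotype 2 CSFV as well. When genotype 2 instead stands fourfold or more above BDV and both BVDV species, suspect a CSFV-related ovine virus regardless of the Alfort/187 result. Such sera can neutralize genotype 2 as well as they do the infecting virus, so this does not establish swine fever, but the veterinary authority must be asked to rule it out.

A CSFV E2 blocking ELISA can support the finding without distinguishing the two viruses. CSFV PCR aimed at the 5′ untranslated region may also detect both, so sequence any RNA from placentas, fetuses or weak lambs next season. That check matters because the evidence is narrow, specificity has not been established, and old or mixed infections may behave otherwise.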